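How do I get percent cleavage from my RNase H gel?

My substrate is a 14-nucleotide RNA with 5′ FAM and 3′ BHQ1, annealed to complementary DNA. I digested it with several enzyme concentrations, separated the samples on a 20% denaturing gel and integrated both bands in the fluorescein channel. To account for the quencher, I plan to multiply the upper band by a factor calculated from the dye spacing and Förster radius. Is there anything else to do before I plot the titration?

Measure that multiplier on the gel itself. Load equal molar amounts of untreated and completely digested probe, scan without staining, and subtract background. The product band's intensity divided by the intact band's is your factor, f. For each titration lane, the percentage cleaved is then 100 × P/(P + f × S), with P the lower band and S the upper.

A Förster calculation assumes that the quencher still works. During denaturing PAGE, BHQ1 can lose most of its effect, probably because it is chemically altered, although that explanation is unproven. The true f can be below two. As a matter of arithmetic, if f is two and you use ten, a half-digested sample comes out at about 17%. Omitting the correction gives about 67%. The factor depends on the probe and protocol, so use your own standards.

Finally, compare P + f × S across equally loaded lanes. An upward trend with digestion means f is too small, while a downward trend means it is too large or you are losing material.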